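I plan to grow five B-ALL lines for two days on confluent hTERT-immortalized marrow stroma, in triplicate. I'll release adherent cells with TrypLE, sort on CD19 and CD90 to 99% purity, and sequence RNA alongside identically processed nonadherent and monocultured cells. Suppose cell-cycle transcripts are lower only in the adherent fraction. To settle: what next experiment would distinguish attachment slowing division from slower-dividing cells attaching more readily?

You need to know each cell's cycling state before it attaches, because an endpoint measurement fits both explanations. Stromal carryover is unlikely to explain your result: even if 1% contaminating cells supplied roughly a tenth of the RNA, they would only slightly dilute cell-cycle transcripts. Identical processing also makes TrypLE an unlikely cause.

The real complication is that cells may loosen their grip around mitosis, or release their daughters, leaving the adherent fraction enriched for G1 without anything slowing. You therefore need to follow cells through detachment too.

I would put a FUCCI reporter and a nuclear marker into two or three of your lines and track individual cells by time-lapse, using microwells to keep floaters in view. Record a full cycle beforehand, then add the tracked cells to stroma and follow them for 48 to 72 hours. Include wells with stromal factors but no contact, and compare cells matched for starting phase. If attachment slows division, cells with similar histories will lengthen G1 or their division interval after attaching. If it selects, previously slow or G1 cells will attach or stay attached preferentially while keeping their original pace. Both can occur, and this experiment measures each separately.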